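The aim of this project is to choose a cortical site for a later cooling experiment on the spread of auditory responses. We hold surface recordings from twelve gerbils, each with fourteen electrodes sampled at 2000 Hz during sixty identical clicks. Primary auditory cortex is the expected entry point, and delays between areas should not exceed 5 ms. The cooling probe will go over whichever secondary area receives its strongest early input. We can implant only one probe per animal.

Rationale. Probe placement depends on a correct map of directed influence. We will therefore estimate a General Linear Kalman Filter for every click and combine the estimates only after computing connectivity. Pooling the clicks in one fit appears economical, but with this sampling rate and conventional constants near 0.02 it risks overfitting. We could then cool the target of a nonexistent connection. Since such a model can match the signals very well, goodness of fit will not count as validation.

Estimation. All artifact-free epochs will remain at 2000 Hz. The order will be ten, covering 5 ms, and disagreement among information criteria will be resolved slightly upward. The covariance and drift adaptation constants will both be 0.03. From the lag matrices A_r(t), we will obtain A(f,t) = I − Σ_r A_r(t)exp(−2πi·f·r/2000). Flow from j into k will be defined as squared partial directed coherence, |A_kj|² / Σ_m |A_km|², averaged across clicks and a band fixed in advance.

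Acceptance. The map must first recover the known source. We will measure how far primary auditory cortex's summed outflow, at its maximum, exceeds that of its closest competitor. Resampling animals must yield a 95% bootstrap interval with a positive lower bound. The peak must also be physiologically plausible, given that this estimator runs somewhat late, and anatomical targets must receive more flow than control electrodes at matching distances.

Selection. We will rank secondary areas by early input from the source. Because these settings have been tested in few preparations, the winner must also hold at orders nine and twelve and constants of 0.02 and 0.05. Otherwise, implantation will be deferred.

Timing. Exact latency does not determine placement. Should it become essential, and the timescales be confirmed, we will add a pooled fit on antialiased 500 Hz data, using three lags and constants of 0.02–0.05, recognizing that fleeting interactions may disappear.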